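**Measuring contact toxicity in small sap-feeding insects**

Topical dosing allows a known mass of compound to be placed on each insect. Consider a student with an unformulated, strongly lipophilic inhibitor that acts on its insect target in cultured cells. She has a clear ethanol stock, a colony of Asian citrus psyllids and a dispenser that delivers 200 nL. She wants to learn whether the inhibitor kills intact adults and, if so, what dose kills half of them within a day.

Her first experiment should contain 0.01% (v/v) Tween-80 at every dose and in the control. Ethanol dissolves the inhibitor but may deliver it so poorly that a potent compound seems harmless. A trace of nonionic surfactant can lower the LD50 by an order of magnitude or more, probably by helping the deposit spread over and enter the cuticle.

The vehicle is one part 1% Tween-80 in ethanol plus 99 parts ethanol. She dissolves fresh compound in it at 1.5 mg/mL, giving 300 ng per droplet, and dilutes in threefold steps with the same liquid. Each dose goes on the abdomens of about ten chilled adults in each of three cohorts. At 24 hours, provided control mortality is below 10%, she corrects for those deaths, fits the curve and reports the LD50 with its vehicle.

Neither the generality of the effect nor the best surfactant level is known. Parallel doses without Tween, with a separate control, reveal whether it matters for her inhibitor. Stronger doses or different solvents become sensible when neither preparation works.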